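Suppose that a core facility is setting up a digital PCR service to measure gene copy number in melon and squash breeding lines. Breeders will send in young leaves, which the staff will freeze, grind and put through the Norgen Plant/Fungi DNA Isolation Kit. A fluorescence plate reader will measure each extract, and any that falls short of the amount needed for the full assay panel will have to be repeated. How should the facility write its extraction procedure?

The line to get right is the lysis temperature. You would naturally copy 65°C from the manual, since heat is supposed to help break cells open. But with this kit and these leaves, heating costs you DNA. Leave the tubes at room temperature and you recover roughly triple the amount from squash, and about half as much again from melon. Why that happens is still unsettled. So the facility should write, "Lyse young melon and squash leaves for 10 minutes at about 25°C," and copy the remaining steps unchanged.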